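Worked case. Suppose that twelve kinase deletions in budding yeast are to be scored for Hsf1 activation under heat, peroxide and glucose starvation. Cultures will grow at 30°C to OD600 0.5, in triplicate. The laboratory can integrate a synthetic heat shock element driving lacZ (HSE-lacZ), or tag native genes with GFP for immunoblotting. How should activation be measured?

The design follows one regulator through several kinds of input, while observing it only through its targets. Wherever inputs take separate routes, they may favor separate targets, so a dependable indicator of one can be nearly silent for another.

Here the inputs are stresses and the indicators are reporters. A poor pairing would make wild type look unresponsive, hiding any kinase that the response needs.

Which pairings fail must be learned by experiment. HSE-lacZ can register peroxide while largely missing starvation, whereas Hsp26-GFP and Btn2-GFP can do the reverse, though heat induces all three strongly. Promoter preference probably contributes, but the proteins and assays differ too. Findings are mixed between laboratories, so establish the pattern locally.

Build all three, in separate strains, in every background. In wild type, try 42°C for 20 minutes, a peroxide titration that includes 3 mM for 30 minutes, and 0.05% against 2% glucose over several hours, expecting only slight starvation induction. Divide each signal by its matched mock. Score the deletions with whichever reporters respond reproducibly to each stress, without requiring the two types to agree.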